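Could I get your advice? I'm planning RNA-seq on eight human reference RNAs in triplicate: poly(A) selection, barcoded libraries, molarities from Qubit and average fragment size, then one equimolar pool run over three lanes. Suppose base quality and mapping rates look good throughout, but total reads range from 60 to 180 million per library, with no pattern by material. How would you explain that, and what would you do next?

I start from the fact that a library's read count mostly reflects its share of the molecules that form clusters. With good quality and mapping throughout, and no pattern by material, I would look at quantification and pooling before the RNA. Qubit measures double-stranded DNA whether or not it carries two working adapters, average size is an imperfect conversion to molarity, and shorter fragments cluster more efficiently. Add small-volume pipetting, and libraries landing between roughly half and one and a half times a 120 million target are unsurprising.

Could a poor lane do it? The same pool went into all three, so a weak lane would reduce every library together and barely change their proportions. I would expect each library's share to be nearly constant across lanes.

I also wonder about reads lost in demultiplexing, since a poorly read barcode could lower one library's total while its assigned reads look fine. To explain this range, the lowest libraries would have to lose half or more of their reads, leaving conspicuous sequences in the undetermined bin. That is less likely, and quick to check.

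Does the imbalance matter? A threefold depth difference changes relative counting noise by about 1.7-fold, which mainly affects weakly expressed genes. Sixty million reads is already ample for ordinary gene-level comparisons, although rare isoforms and numbers of detected genes remain sensitive to depth.

So I would put this down to ordinary variation in effective library concentration at pooling. I would check the per-lane shares and undetermined barcodes, then keep all 24 libraries and normalise the counts with TMM or DESeq2 size factors, downsampling to 60 million only for comparisons of detection. I would top up the low libraries only if rare transcripts required it. Next time, I would use adapter-specific qPCR or rebalance the pool after a shallow sequencing run.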